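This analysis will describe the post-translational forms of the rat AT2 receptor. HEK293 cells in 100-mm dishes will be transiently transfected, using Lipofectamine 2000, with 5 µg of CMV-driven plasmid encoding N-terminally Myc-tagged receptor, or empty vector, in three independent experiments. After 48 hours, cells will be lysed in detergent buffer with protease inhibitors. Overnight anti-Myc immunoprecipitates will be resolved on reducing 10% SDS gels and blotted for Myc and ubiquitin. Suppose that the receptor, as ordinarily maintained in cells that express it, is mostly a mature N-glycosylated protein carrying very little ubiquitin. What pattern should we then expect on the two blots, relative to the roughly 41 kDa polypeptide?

We should expect substantial immature and ubiquitinated receptor, despite its usual state. The Myc blot will probably show strong bands at roughly 41–55 kDa, representing unglycosylated and core-glycosylated forms, a diffuse mature band above them, and oligomers or aggregates towards the top. The ubiquitin blot will probably show a high-molecular-weight smear absent from the empty-vector lane. Antibody chains near 50 and 25 kDa may appear in both lanes.

The reason is the expression system. At 48 hours, transfected cells carry many copies of a strong promoter and can make receptor faster than the endoplasmic reticulum folds and exports it. The excess is retained with immature glycans, and some is ubiquitinated for degradation. These heavily expressing cells dominate the immunoprecipitate. Empty vector cannot control for this, and repeats will reproduce it.

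We will therefore not read the smear as normal receptor processing. We will identify immature and mature forms using Endo H and PNGase F, titrate the plasmid down, and base conclusions about ordinary processing on a low-expressing stable line.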